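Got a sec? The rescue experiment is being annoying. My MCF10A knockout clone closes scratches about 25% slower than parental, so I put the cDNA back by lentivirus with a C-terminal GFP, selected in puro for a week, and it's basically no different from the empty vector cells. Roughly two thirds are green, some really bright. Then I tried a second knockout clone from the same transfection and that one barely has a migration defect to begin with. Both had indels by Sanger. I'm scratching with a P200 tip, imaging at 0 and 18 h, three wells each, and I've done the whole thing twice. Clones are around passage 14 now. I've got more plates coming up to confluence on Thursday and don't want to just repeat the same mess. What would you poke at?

My bet is clonal variation, since the rescue failed and the second clone barely has a defect.

1. Blot parental, both clones and the rescue first. Indels can leave functional protein, so residual protein in clone two would keep the phenotype plausible. Even a frameshift can spare a shorter isoform, so look for smaller bands and check that your antibody could detect them. If both are null, suspect clone one.
2. Check the fusion's size and localization, since GFP or overexpression could spoil rescue. If it looks wrong, use untagged cDNA, and otherwise sort dim cells.
3. Tighten the assay, because 25% is within scratch variability. On Thursday, run all lines together with six wells each, matched confluence and fresh EGF medium. Image marked positions every few hours and measure area closed.

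The deciding experiment is fresh knockout pools with two independent guides, targeting essential exons shared by all isoforms, against a nontargeting control. If those migrate normally despite good protein loss, drop the phenotype.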